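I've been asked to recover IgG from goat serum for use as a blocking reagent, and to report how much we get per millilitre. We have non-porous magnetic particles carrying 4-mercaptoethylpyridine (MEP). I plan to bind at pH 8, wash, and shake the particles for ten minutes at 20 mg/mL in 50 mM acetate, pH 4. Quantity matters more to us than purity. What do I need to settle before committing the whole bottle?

The eluent needs the most thought. On particles this concentrated, weak acetate can leave most of an antibody bound. With rabbit antibody, it frees less than a fifth in one step, whereas 0.5 M frees around three-quarters and brings more albumin along. That benefit isn't established for goat IgG, and labs differ in what they find, so I'll try a small portion first.

I'll load and wash one batch, halve it, and shake the halves for ten minutes at 20 mg/mL, one in 50 mM acetate and one in 0.5 M, both at pH 4. The stronger buffer takes roughly 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4. I'll record eluate pH, purity and IgG by a goat-specific assay, since total protein would count albumin as product.

If 50 mM gives enough, my plan stands. If it doesn't, the first thing to try, ahead of a more acidic eluent, is two successive elutions with 0.5 M at 20 mg/mL.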